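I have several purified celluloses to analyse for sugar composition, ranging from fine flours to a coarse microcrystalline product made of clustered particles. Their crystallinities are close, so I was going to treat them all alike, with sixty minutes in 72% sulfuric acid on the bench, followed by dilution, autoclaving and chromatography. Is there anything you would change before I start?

Yes, ball-mill and dry the coarse product, then allow it four hours in the acid at room temperature. Such grades can stay partly solid after sixty minutes even when equally crystalline powders dissolve, so their glucan reads low.

That timing rests on little evidence, so keep a sixty-minute set and a fine powder as controls. Extra glucose with stable xylose and mannose confirms the benefit, whereas declining xylose means damage. Look for pellets and calculate polymer recovery from the starting dry mass. Several percent may still be absent, which rescaling to 100% would conceal.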